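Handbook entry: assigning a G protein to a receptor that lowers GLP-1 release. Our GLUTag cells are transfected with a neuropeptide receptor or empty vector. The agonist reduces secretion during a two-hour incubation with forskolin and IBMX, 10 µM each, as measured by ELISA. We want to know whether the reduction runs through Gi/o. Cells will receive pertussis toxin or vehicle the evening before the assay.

Keep forskolin/IBMX for this experiment. It becomes a problem when the inhibitor is the Gq blocker YM-254890, which suppresses the secretion it evokes in GLUTag cells even at 100 nM. Those experiments should start with 300 nM phorbol 12-myristate 13-acetate (PMA). The only pathway blocker here is pertussis toxin, which spares the forskolin/IBMX response in control cells, so the standard procedure applies.

1. Treat receptor and empty-vector cells overnight with 100 ng/mL pertussis toxin or vehicle. The toxin needs time to enter cells and inactivate Gi/o, and the empty-vector cells reveal agonist effects unrelated to the added receptor.

2. In each group, prepare basal wells, forskolin/IBMX wells, and forskolin/IBMX plus agonist wells. This gives each pretreatment its own reference.

3. Include forskolin/IBMX plus 1 µM somatostatin, with and without toxin. Somatostatin inhibits release through Gi/o, so relief of its inhibition shows that the toxin worked.

4. Incubate for two hours and measure secreted GLP-1. A cAMP assay cannot substitute, because a receptor can inhibit release even while whole-cell cAMP rises.

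5. Inspect the raw values as routine quality control. Forskolin/IBMX should raise secretion to a similar level in control cells with and without toxin.

6. Within each pretreatment, calculate effect = 100 × (secretion with stimulus and agonist / secretion with stimulus only − 1). Compare effects across independent experiments, since wells on one plate are only technical replicates.

7. Read the result in the usual way. Inhibition that shrinks after toxin supports Gi/o involvement. Inhibition that persists while somatostatin's is relieved argues against it. If somatostatin still inhibits fully, repeat the toxin treatment before drawing a conclusion.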